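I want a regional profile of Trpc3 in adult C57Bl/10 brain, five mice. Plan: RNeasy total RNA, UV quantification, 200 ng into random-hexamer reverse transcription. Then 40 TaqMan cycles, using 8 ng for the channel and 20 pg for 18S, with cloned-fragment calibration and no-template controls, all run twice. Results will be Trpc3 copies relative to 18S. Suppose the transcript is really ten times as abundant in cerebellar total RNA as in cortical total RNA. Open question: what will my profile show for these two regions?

Our probe reports any amplifiable Trpc3 template, so let's ask what we would see with no transcript at all. Genomic DNA carried through the column could give a signal if the amplicon lies within one exon, and no-template controls would not reveal it. Roughly, 1% DNA in 8 ng is 80 pg, or about 30 gene copies. Even a modestly expressed transcript should give hundreds to thousands of cDNA copies from that input. To halve our tenfold difference, a shared background would have to exceed the true cortical signal, so slight compression is the most we would expect. An assay spanning an exon junction removes that background, and a control without reverse transcriptase would measure it.

Next, could 18S differ between the regions? Ribosome content per cell certainly can, with cerebellum so rich in small granule cells. But we load equal total RNA, which is mostly ribosomal in both regions, so the 18S share should differ by tens of percent at most. Erasing our result would take a tenfold difference. Random hexamers copy 18S well, and 20 pg supplies roughly a few million copies, comfortably within the measurable range. The 400-fold difference in input between assays applies to both regions, so it cancels when we compare them.

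We should therefore see Trpc3 relative to 18S about ten times higher in cerebellum than in cortex. That corresponds to Trpc3 crossing threshold about 3.3 cycles earlier in cerebellum, with 18S nearly unchanged.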